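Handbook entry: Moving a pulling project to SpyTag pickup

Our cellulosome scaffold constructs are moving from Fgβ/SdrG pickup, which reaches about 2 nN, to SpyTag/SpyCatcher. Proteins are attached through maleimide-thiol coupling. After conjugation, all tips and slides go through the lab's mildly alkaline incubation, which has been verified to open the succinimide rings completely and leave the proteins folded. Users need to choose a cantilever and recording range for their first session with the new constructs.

1. Review the anchor preparation. Covalent pickup can lower detachment forces when maleimide adducts are still ring-closed, probably because a tether pulled once misses the strengthening hydrolysis that repeated reversible pulls promote. Our incubation has already opened the rings at both ends, so that concern does not apply and you can set up normally.

2. Mount the usual high-force cantilever and leave recording headroom above 2 nN. The handle will no longer release, so tethers may hold as much as before or more, and a saturated detector would hide their rupture.

3. Calibrate the deflection sensitivity and spring constant, since every force depends on both.

4. Begin full retractions straight away. Pre-stretching has nothing to add to anchors that are already hydrolyzed.

5. Retain curves with one complete unfolding fingerprint, because parallel tethers share the load and inflate the apparent strength.

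6. Record the median and upper percentiles of detachment force alongside the loading rate. These summaries depend less on the number of curves than the single highest value does.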